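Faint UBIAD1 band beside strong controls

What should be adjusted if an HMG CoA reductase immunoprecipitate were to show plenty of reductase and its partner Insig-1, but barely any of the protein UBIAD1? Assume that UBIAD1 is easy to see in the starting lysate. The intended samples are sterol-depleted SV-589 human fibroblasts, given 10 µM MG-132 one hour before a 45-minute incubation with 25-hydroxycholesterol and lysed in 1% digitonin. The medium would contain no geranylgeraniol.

This pattern arises when the treatment that protects reductase has opposite effects on recovery of its partners. Sterols send reductase to the proteasome, and MG-132 blocks that destruction. In sterol-treated SV-589 fibroblasts, the drug also pushes Insig-1 co-precipitation up and UBIAD1 co-precipitation down, by a mechanism that remains unresolved. Strong controls therefore do not show that conditions suit UBIAD1, and a longer exposure cannot restore protein missing from the beads.

Remove MG-132 from the cell treatment. Give fresh sterol-depleted cultures 1 µg/ml 25-hydroxycholesterol for 45 minutes at 37°C. There is no need to rush the harvest, because the association is evident by 30 minutes and lasts as reductase levels drop.

Solubilize for 30 minutes at 4°C in PBS supplemented with 1% digitonin, 5 mM EDTA, 5 mM EGTA and protease inhibitors. Clear at 20,000×g for 10 minutes at 4°C, and immunoprecipitate from the supernatant.

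Score UBIAD1 above a control IgG lane, without dividing by reductase. Treat weaker reductase and Insig-1 bands as expected, and reserve MG-132 for separate dishes meant for Insig-1.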